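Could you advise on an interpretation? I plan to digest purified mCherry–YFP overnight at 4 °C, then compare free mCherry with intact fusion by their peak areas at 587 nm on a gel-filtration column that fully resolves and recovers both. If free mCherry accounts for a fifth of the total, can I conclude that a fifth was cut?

**Reply:** YFP will not inflate either peak, because it absorbs negligibly at that wavelength. Your calculation does resemble a risky one, in which a fragment is counted against its parent. It goes wrong when the two yield unequal signal per molecule. On anti-mCherry blots, the free protein can be severely under-detected, possibly through poor transfer, making cleavage look several times too low.

Your measurement involves neither a membrane nor an antibody. Both species reach the detector in solution, each carrying one mCherry with essentially the same absorbance. So yes, you could conclude that about 20% was cut. Integrate both peaks and divide the free mCherry area by their sum, as planned.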